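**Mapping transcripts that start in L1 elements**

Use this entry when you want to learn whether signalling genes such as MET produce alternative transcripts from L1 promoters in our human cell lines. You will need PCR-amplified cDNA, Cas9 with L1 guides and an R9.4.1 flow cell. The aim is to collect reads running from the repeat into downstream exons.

1. Block 3′ ends with terminal transferase (20 U per 2 µg cDNA), 0.1 mM ddGTP and 0.25 mM CoCl₂ for two hours at 37 °C. This almost abolishes the adapter occupancy that claims over half the pores after dephosphorylation alone.
2. Heat-inactivate, bead-purify, dephosphorylate and only then cut, so target ends stay ligatable.
3. Incubate with thermolabile protease for 10 minutes at 56 °C to gain about fourfold in yield. Inactivate for 15 minutes at 70 °C.
4. Add dA tails and ligate. The two additions give around fortyfold more early data, so book time for both.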